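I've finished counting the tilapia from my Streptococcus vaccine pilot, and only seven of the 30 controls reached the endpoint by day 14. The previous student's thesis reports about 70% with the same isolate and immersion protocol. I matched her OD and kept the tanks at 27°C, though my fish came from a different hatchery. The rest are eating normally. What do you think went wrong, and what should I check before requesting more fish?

My best bet is that your fish are more resistant, through genetics, size or previous exposure. Immersion challenges transfer poorly between stocks, and 23% against 70% is too far apart for sampling error alone. Compare weights with the thesis, and ask the hatchery about strain, vaccination and streptococcal history.

Next, check the inoculum. Matching OD doesn't guarantee matching viable dose, so repeat the preparation and count colonies. If your culture has been repeatedly subcultured, return to the earliest frozen vial. Culture brain and kidney from some survivors too, since positives would show they were infected but coping.

Then request a small dose-ranging pilot, ideally with both hatcheries' fish. If immersion still falls short, intraperitoneal challenge is more reproducible, though it bypasses mucosal protection and may need an ethics amendment.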